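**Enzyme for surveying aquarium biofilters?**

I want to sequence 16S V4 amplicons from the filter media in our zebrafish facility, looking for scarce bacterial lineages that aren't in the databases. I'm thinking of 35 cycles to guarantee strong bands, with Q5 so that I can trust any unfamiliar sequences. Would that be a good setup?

**Best answer:** Unfamiliar sequences may be chimeras, which increase with cycling and partly evade UCHIME. Q5's accuracy doesn't prevent them. It can produce severalfold more than AccuPrime or KAPA HiFi from a simple V4 mock at 30 cycles, although that order is unconfirmed for diverse biofilms.

Try all three on a mock at 35 and 30 cycles, identifying chimeras from the known sequences with mothur's seq.error. Change enzyme if one makes clearly fewer without sacrificing yield or acceptable denoised accuracy. Then use one recipe for all filters, trimming cycles as far as yield permits.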